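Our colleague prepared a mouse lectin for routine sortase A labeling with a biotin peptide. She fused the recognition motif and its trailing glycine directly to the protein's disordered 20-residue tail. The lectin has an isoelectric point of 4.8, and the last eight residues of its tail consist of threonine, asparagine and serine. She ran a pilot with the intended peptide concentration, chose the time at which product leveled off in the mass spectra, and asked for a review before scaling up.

Her design is sound. A disordered tail calls for an added glycine when aspartates and glutamates crowd the five or so positions just before the motif, since they can slow ligation. Although this lectin is acidic overall, those positions are all neutral, and the long tail keeps the motif clear of the fold. There is no reason to reclone with a spacer. Her pilot already reflects the real reaction conditions, so she should scale up with the chosen time and make the usual comparison of sugar binding with the native lectin.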